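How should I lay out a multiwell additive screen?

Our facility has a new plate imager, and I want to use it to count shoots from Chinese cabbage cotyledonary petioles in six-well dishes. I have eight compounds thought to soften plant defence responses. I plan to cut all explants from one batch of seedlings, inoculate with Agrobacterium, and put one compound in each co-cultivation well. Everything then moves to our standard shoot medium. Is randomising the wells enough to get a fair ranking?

Randomise, but also make treatment stage a factor. Your layout exposes tissue only once the bacteria are present, so it would discard anything that must act earlier.

Tenoxicam is the compound to remember here. Chinese cabbage seedlings germinated on 50 µM yield something like a third more shoots after infection, yet that dose offers no gain during co-cultivation or shoot induction. Your screen would call it inactive.

Give each compound three separate arms, with exposure during germination only, co-cultivation only or shoot induction only. Match each with a solvent control. This means dividing the seed before sowing. Include germination on 50 µM tenoxicam as a reference, although its record is short and your genotype may respond differently.

Check the shoot medium beforehand too. Infection depresses regeneration and pushes the best NAA concentration higher, so run an ascending NAA series on inoculated petioles with cytokinin unchanged.

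At 25–30 days, divide total shoots by explants, using uninoculated wells to show what infection costs. Confirm promising combinations on ordinary plates with three replicates of 50 explants.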